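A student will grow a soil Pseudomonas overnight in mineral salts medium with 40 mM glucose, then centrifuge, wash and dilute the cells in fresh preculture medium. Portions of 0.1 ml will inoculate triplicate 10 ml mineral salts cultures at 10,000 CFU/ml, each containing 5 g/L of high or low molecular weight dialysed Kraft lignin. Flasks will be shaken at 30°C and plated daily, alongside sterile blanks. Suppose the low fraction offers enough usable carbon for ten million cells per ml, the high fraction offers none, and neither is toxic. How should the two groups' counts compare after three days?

In mineral salts medium, the final cell yield depends on all the usable carbon, including any arriving with the inoculum. Washing normally removes this, but here the cells are diluted in fresh preculture medium, which contains 40 mM glucose. Adding 0.1 ml to 10 ml therefore gives every culture about 0.4 mM glucose, or 72 µg/ml.

At roughly 0.4 g of dry biomass per gram of glucose and 0.3 pg per cell, that supports around 10⁸ cells/ml, ten times what the low molecular weight lignin offers. The 13 or so doublings required fit easily within three days.

Both groups should therefore reach roughly 10⁸ CFU/ml. The low fraction's extra 10⁷ adds only about 10%, which would probably be lost in plating variation, and the high fraction would falsely appear to support growth. Sterile blanks would not reveal this. The student should wash and dilute in carbon-free salts and include an inoculated control without lignin. The low fraction should then approach 10⁷ CFU/ml, while the high fraction stays near that control.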